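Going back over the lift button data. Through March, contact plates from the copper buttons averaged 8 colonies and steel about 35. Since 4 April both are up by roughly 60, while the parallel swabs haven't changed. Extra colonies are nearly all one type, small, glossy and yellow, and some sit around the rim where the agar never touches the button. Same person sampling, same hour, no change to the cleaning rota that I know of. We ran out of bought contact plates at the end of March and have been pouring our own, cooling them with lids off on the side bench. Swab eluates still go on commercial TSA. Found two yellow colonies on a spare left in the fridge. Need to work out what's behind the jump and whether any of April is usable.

The jump is almost certainly contamination of my home-poured plates, most likely from cooling them open on the side bench. The timing fits, both metals gained the same amount, the swabs on commercial TSA haven't moved, and yellow colonies turn up on untouched agar and an unused spare. Only two on the spare isn't reassuring, since the fridge would hold most growth back.

With one colony type dominating, a contaminated bottle, dispenser or sleeve of dishes is the runner-up. To separate these and get going again:

1. I'll quarantine the remaining plates and incubate five to ten unopened, from each batch if possible, under the usual conditions alongside commercial TSA. Dozens of yellow colonies on mine alone would settle it.
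2. I'll pour one fresh batch, cooling half open on the side bench and half covered in a clean cabinet. Growth only on the open set implicates the bench. Growth on both, especially within the agar, points to the medium or equipment, so I'd check the autoclave cycle and use fresh dishes and a sterile dispenser.
3. I'll compare yellow colonies from the blanks and April samples by Gram stain, or MALDI if available. Micrococcus is plausible, but it also comes off fingers, so colour alone can't identify a contaminant.
4. I'll reorder the original plates. Until then, I'll cool mine covered, incubate blanks from each batch before use, and take a field blank on every round.

March and the April swabs stand, as do any April counts on bought plates. Counts from home-poured plates should be excluded from the main analysis, with the reason recorded. Subtracting 60 won't rescue them, because the background will vary between plates and swamps a copper count of 8. If I have plates or photographs, I can recount the non-yellow colonies, but only as supporting evidence, since crowding may have suppressed others. The swabs can cover April as a separate series, and I'll add replacement contact rounds once the blanks are clean.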